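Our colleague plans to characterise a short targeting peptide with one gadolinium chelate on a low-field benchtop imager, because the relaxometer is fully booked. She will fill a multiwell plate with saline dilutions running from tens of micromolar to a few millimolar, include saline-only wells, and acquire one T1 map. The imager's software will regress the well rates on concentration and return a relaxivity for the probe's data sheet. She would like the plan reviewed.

Each well's rate is the saline background plus concentration times the r1 at that concentration. For such peptides, r1 can double across this range, probably through self-association. The software's slope would then chiefly reflect the strongest wells and overstate the dilute value.

She should export the T1 values and compute [1/T1(well) − 1/T1(saline)]/c, in seconds and mM Gd, across both decades. Triplicate wells and blanks are needed, since background error hits the weakest wells hardest. The data sheet should carry one relaxivity if these values match within error, and otherwise list each beside its concentration.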